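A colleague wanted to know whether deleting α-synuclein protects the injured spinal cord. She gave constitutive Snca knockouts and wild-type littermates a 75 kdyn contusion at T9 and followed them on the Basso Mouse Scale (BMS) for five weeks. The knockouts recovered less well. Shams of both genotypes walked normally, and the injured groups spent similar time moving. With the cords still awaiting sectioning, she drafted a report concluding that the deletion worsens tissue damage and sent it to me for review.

The scores cannot support that conclusion. Knockouts can trail by about two BMS points even with more spared axons, probably because injury exposes weak dopamine drive. Shams cannot show a deficit that needs injury to emerge, and normal activity does not exclude it.

I recommend deliberately giving the next cohort a direct agonist, which bypasses dopamine release. On days 7 and 14, score both genotypes, inject the D1/D5 agonist SKF-81297 at 1 mg/kg intraperitoneally, and have the same blinded raters rescore 15 minutes later. Note who achieves plantar stepping (BMS of at least 4). Calculate post-injection minus pre-injection scores, include randomized vehicle groups, and test the genotype-by-treatment interaction. Measure movement time for 10 minutes with and without drug.

A transient gain confined to knockouts, without extra activity, would suggest surviving circuits that lack drive. It would not prove dopamine deficiency, and evidence for this test is thin, so the vehicle groups matter. Keep the recovery curve drug-free, and judge protection from axon and neuron counts out to about 600 µm from the epicentre, analysed by sex.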